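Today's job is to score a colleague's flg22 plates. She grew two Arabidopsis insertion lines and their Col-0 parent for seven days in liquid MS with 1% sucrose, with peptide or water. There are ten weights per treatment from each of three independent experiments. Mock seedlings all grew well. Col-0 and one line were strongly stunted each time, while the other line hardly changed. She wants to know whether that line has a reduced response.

A missing response in 1% sucrose would make me question the medium if this were poppy, where sugar can mask inhibition, or a species new to the assay. These plants are all Arabidopsis, though, and the line's own parent responds reliably under the same conditions. The protocol is working, so I'll use the weights as they are.

For each genotype in each experiment, I'll compute percent inhibition as 100 × (1 − mean weight with flg22 / mean weight with water). Using each genotype's own mock accounts for differences in ordinary growth. I'll plot the three experimental values per genotype, then test the genotype-by-treatment interaction on log weights, with experiment as a block, comparing each insertion line with Col-0.

If that supports the pattern she saw, I'll tell her that the line has reduced flg22-induced growth inhibition. Tying the phenotype to the disrupted gene would take the usual second allele or complementation. She can keep her current medium for that work.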